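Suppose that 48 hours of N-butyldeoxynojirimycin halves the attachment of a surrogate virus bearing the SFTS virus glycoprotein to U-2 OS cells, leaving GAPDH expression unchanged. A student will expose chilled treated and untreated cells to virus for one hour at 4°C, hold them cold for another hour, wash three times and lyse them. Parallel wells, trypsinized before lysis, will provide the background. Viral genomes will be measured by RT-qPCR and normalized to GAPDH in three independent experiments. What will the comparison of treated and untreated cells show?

Halving the bound virus delays the viral amplification curve by about one cycle. Assay noise would have to approach that size to conceal the effect, whereas technical scatter for a reasonably abundant template is roughly 0.2–0.3 cycles. Washing adds variation, so the estimate from three experiments will be imprecise, but the drop should be visible unless the signal lies near the detection limit.

The two samples could also differ in cell number after 48 hours of drug. Because GAPDH expression is unchanged, normalization corrects for this and for RNA recovery, giving bound genomes per cell. Both receive the same virus stock, so its proportion of noninfectious particles is shared, and the cold suppresses uptake and replication in both.

Background cancels less perfectly. Trypsin may leave some surface virus behind, and virus stuck to plastic may enter a direct lysate but be absent from collected, trypsinized cells. Unsubtracted background equal to a fifth of the untreated signal would move the ratio from 0.5 to 0.6. It would have to dominate the signal to hide the effect, which is unlikely with well-covered wells washed three times. Each condition's own background should be subtracted after normalization, on a linear scale.

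Treated cells should therefore show about half as much background-corrected viral RNA per GAPDH as untreated cells, corresponding to a ΔΔCt of about one cycle when background is low. The trypsinized wells should be low in both groups, and the comparison should correctly report reduced attachment.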